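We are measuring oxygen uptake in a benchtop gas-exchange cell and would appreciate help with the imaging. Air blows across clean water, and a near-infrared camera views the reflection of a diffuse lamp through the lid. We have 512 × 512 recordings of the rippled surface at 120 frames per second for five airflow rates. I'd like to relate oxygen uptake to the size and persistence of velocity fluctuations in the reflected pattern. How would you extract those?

Your pattern forms as changing surface slopes redirect lamplight toward the camera. Its bright patches resemble each other and continually reshape, just as outdoor ripples do. A Kanade-Lucas-Tomasi tracker can mistake one for another even at its default 31-pixel width, raising variance and weakening temporal correlation. Narrowing the window leaves still less to identify a match.

1. Begin with a 129 × 129 window and one pyramid level. This is the main change, because it combines many ripples and keeps distant matches out of reach.
2. Permit about 8 pixels of forward-backward disagreement. A quarter-pixel limit can remove most trajectories.
3. Track minimum-eigenvalue features both ways from many interval midpoints. Take frame-to-frame displacements and subtract each recording's overall mean.
4. Check the settings, which come from limited tuning on other water footage. Compare 31, 65 and 129 pixels for visible jumps and surviving tracks. Add a level only if real motion outruns the tracker.

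Expect slower processing, smoothed detail and dependence between overlapping windows. Report the velocities as those of the reflection, since the liquid may move differently.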